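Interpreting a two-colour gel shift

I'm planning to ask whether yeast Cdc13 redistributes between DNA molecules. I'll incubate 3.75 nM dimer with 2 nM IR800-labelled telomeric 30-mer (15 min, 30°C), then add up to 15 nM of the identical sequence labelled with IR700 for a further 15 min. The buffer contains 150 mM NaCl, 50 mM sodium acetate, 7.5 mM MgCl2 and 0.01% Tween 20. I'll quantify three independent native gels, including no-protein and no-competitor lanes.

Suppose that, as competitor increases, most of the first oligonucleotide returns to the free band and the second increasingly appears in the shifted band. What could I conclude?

My first question is whether the second oligonucleotide could shift without any protein moving. It could, because 3.75 nM dimer exceeds the 2 nM of initial DNA, so spare Cdc13 may be available. But spare protein cannot explain the first oligonucleotide returning to the free band. Provided it stays bound in the no-competitor lane over the same period, that release shows that previously occupied DNA has lost its protein.

Next I wonder whether Cdc13 simply prefers IR700 DNA. These dyes are bulky and could affect affinity somewhat, but I don't need a preference to explain the result. At the top concentration there is 17 nM DNA, only about 12% of it IR800-labelled. With equal affinities and one or two DNAs bound per dimer, I would roughly expect at most 22 to 44% of the first oligonucleotide to remain bound after equilibration. Most of it becomes free through mass action alone. A large dye effect seems unlikely when recognition depends mainly on identical telomeric bases, and even a preferred competitor could only capture bound protein if that protein were able to move. A dye swap would matter for precise relative affinities, but the qualitative conclusion doesn't depend on it.

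I also ask whether the complex could just be decaying at 30°C in this salt. That would show in the no-competitor lane, and it would not produce a growing IR700 complex as the IR800 complex disappears.

I would therefore conclude that Cdc13 redistributes from one telomeric DNA molecule to another within the roughly 15-minute challenge under these conditions, so its binding is dynamic. I would plot the bound fraction separately for each channel against competitor concentration. This endpoint doesn't give a rate or distinguish dissociation and rebinding from direct, competitor-assisted transfer. That further question would need time courses at several competitor concentrations.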